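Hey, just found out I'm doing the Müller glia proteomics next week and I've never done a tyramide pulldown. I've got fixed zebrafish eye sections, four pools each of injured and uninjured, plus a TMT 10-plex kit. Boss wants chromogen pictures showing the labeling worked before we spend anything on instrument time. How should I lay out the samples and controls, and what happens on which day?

Use eight channels for your pools and two for no-primary controls, one injured and one uninjured. For pictures, stain one pool per group with ABC and Deep Space Black. These still count as replicates, since hot SDS probably frees the biotin from avidin.

On day 1, quench endogenous peroxidase, block, and apply your Müller glia antibody overnight, usually anti-glutamine synthetase or anti-GFP for a reporter line.

On day 2, apply HRP secondary, then biotin-tyramide with 0.003% peroxide for about 10 minutes. Quench with ascorbate, wash, inactivate HRP with 3% peroxide for an hour, and wash well. Develop those two pools, photograph them without permanent mounting, and freeze everything. Eye pigment resembles chromogen, so develop and photograph some control sections too.

On day 3, sonicate in 4% SDS, 1% deoxycholate and 50 mM TEAB with 300 mM Tris, pH 8, and heat for an hour at 99°C. Clarify, dilute to 0.2% SDS, and bind equal protein amounts to about 30 µL of streptavidin beads overnight.

On day 4, wash with SDS, 1 M KCl, 2 M urea and finally plenty of TEAB, since Tris consumes TMT. Reduce, alkylate and digest overnight with 0.5 µg trypsin.

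On day 5, label with randomized TMT channels, quench, pool and desalt. Later, check by PCA that stained pools sit with their groups.

If you can, titrate the antibody on spares this week, including injured tissue, where glutamine synthetase can fall. Also compare stained and unstained pulldowns by blot, since recovery from small samples is less certain. If they differ, stain only spares.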